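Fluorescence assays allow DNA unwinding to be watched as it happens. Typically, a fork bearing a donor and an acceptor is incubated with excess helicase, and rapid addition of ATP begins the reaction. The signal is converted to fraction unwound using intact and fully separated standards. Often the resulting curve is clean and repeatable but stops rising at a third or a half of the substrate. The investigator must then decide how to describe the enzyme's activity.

It is tempting to blame strand reannealing, dead protein or low processivity. First, however, test the order of addition. Letting a helicase meet ATP before DNA can about double its yield and speed the reaction two- to threefold, and repeating the standard protocol will never reveal this.

The essential experiment has two arms. In one, incubate enzyme with the fork and start with ATP. In the other, incubate enzyme with ATP and magnesium and start with the fork. Keep timing and final concentrations the same. Begin with five minutes at 37 °C, 100 nM enzyme, 2 nM fork, 10 mM magnesium and 2 mM ATP.

Then explore incubation length and ATP concentration. High ATP can inhibit, possibly by upsetting the magnesium balance. The amount hydrolyzed before mixing is approximately basal kcat × enzyme concentration × time, using syringe values.

Describe each curve by F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], or by one exponential where adequate. Examine both A1 + A2 and the rate constants, and confirm that an ATPase-dead mutant gives no gain.

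Three further tests aid interpretation. Assay gel-filtration fractions individually: ATP may disperse oligomers, as light scattering can show, but improvement in monomers points to something more. Alter each tail, since both the 3′ loading arm and the 5′ arm influence yield. Finally, deliver excess single-stranded DNA with ATP to preloaded enzyme. A sharp drop means that most unwinding needs rebinding. The ATP-first arm includes a binding step and cannot replace this test. Remember that strands added against reannealing can also capture protein.

Quote every amplitude with its mixing order, substrate and turnover regime. When the arms coincide, look into reannealing, inactivation and ATP depletion. The evidence is limited to one yeast helicase, and reorganization, thermal stabilization and avoidance of unproductive binding all remain possible causes, so each new enzyme needs its own comparison.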